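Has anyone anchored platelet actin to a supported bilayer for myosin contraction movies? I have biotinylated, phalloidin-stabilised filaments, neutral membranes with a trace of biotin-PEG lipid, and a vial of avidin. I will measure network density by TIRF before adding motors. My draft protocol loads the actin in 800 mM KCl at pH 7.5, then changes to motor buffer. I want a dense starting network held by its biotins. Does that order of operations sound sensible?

Most people would start with a salty buffer like yours, hoping that only biotin bonds will form. Unfortunately, you may get very little network. Avidin's positive charge helps bring negatively charged filaments to its pockets, and heavy screening removes that help.

Use 50 mM KCl with avidin, or buy neutravidin if you want salty loading. Saturate the membrane with linker, rinse, and introduce 10–100 nM actin with a trimmed tip. Give each addition ten minutes, stopping when density no longer climbs, typically after two to five. Then flush with five to ten chamber volumes of loading buffer. You want stationary lines in TIRF with little waving in widefield.

Establish biotin dependence separately, using avidin preblocked with free biotin. If that surface also collects a network, switch to neutravidin. Check retention in motor buffer before adding myosin.

The evidence is chiefly qualitative and may not transfer exactly to platelet actin, so try several salt levels with matching blocked surfaces.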